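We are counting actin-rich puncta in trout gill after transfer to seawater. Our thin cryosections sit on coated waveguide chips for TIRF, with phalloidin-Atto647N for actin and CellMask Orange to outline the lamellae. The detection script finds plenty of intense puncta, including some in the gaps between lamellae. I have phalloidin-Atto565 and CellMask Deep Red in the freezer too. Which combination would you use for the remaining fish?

Puncta in the gaps lie where there is no tissue to contain actin. They are probably deposits that form on waveguides when phalloidin and CellMask are used together, and they look intense because excitation peaks at the surface. Atto565 is affected too, so I would use neither combination.

Keep your reagents, but give each its own chip, using consecutive sections and separate baths. After three 10-minute PBS washes at 37 °C, apply either phalloidin (1:100) or CellMask (1:2,000) in PBS for 15 minutes at room temperature, then rinse twice for 5 minutes. Count puncta on the phalloidin chip and use its neighbor for lamellar architecture. CellMask coats the waveguide as well, so bleach that chip with guided light until the gaps stop dimming.

In your existing images, exclude scattered dense spots and report them as probable co-staining artifacts. This effect has only limited, qualitative support, so image a phalloidin-only section and a co-stained one at identical settings. If both have spots in the gaps, seek another cause.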